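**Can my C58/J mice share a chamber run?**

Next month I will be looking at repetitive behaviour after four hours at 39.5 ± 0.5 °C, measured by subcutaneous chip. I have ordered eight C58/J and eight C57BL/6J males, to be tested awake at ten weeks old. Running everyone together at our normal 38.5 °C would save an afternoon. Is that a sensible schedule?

Allow the extra afternoon. C58/J males hit that target with air at just 33.5 °C, and your normal setting can send them over 40 °C, cooler resting temperature notwithstanding. If their constant movement is what adds the heat, activity could affect the readings, so watch each animal individually.

Get a removal cutoff from your vet and try two or three beside C57BL/6J at 33.5 °C, going higher only if they stall below target. Check that they stay in range for all four hours, then run each strain at its own setting and report both air and body temperatures.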